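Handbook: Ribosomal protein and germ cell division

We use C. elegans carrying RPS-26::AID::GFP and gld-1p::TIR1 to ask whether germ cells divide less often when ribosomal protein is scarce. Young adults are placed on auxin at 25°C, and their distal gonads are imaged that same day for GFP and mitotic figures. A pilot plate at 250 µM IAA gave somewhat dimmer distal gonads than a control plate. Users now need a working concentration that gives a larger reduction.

Auxin lowers a tagged protein only in cells that contain TIR1, so a fluorescence reading depends on how the driver relates to the place and stage measured. This causes trouble when mothers are treated to deplete their hatchlings, where gld-1p may achieve nothing even at 1 mM and sun-1p is the better choice. Here we measure the distal gonad itself, where gld-1p is active and the pilot already shows a response. Keep the strain and titrate normally.

1. Put age-matched adults on 0, 250, 500 and 1,000 µM IAA with equal solvent, so that only the dose differs.
2. Use one exposure time for all plates, because depletion depends on duration too.
3. Measure background-subtracted GFP per area in the same distal region, with fixed microscope settings, so that readings are comparable.
4. Normalize to untreated animals of this strain, which controls for the tag.
5. Choose the lowest dose giving the reduction needed, to limit side effects, and count mitotic figures at that dose and in controls.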